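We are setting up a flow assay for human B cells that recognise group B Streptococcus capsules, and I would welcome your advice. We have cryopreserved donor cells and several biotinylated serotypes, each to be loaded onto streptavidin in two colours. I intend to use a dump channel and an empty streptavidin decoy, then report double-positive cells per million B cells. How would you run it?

I would make one addition above all: **incubate with unlabelled anti-Siglec-9 at 10 µg/mL before the probes go in.** These capsules display α2,3-linked sialic acid, and a subset of B cells seems to bind it through Siglecs, whatever their antibody specificity. Your dump removes other lineages, and your decoy and second colour catch reagent binders, but all three let this subset inflate the count.

Complete the viability, Fc block and surface stains, wash, and apply the blocker. Nobody has established the best timing, so begin with 15–20 minutes on ice and leave it in. Follow with the pooled multimers at roughly 2.5 µg/mL for half an hour on ice, then wash.

Make every serotype's colour pair unique, and **require both of those colours with all other probe colours negative.** Report broader binders separately, because a few may have truly cross-reactive receptors.

The block has not been widely validated, so divide your first samples and omit it from half. You want it to reduce the broad binders without eroding the single-serotype populations.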